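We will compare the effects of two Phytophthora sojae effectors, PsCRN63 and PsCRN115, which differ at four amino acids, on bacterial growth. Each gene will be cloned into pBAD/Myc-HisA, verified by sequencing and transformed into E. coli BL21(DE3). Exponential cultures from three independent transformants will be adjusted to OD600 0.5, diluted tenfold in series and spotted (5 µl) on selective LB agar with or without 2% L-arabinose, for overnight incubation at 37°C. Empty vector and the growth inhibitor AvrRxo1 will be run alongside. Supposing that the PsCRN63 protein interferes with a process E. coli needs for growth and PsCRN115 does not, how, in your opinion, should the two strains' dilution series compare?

A difference between these strains could arise if only one protein accumulated, so that is worth weighing first. The two nearly identical sequences will share a promoter, ribosome-binding site and any Myc-His tag, so problems with codons, folding or the tag should affect both similarly. Four substitutions can alter stability, but they are unlikely to abolish expression. On your supposition, poor PsCRN115 expression would not change its growth anyway. An anti-Myc blot, if the tag is in frame, would support calling it inactive.

The arabinose is also food, because BL21(DE3) can catabolise it. However, 2% is about 130 mM, a large reservoir that will last through the hours when cells either establish colonies or fail to. Acid from its fermentation may alter colony size, but the empty vector experiences that too. Similarly, beta-lactamase can destroy the ampicillin beneath dense spots and let plasmid-free cells through. That could leave some growth at the concentrated end, but would not rescue the dilute spots.

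I would therefore expect the two series to look alike without arabinose, where pBAD is largely off, and to separate clearly with it. Your undiluted spot holds roughly a million cells, so PsCRN115 should track the empty vector out to about the fifth or sixth tenfold dilution. Induced PsCRN63 should give thinner spots and fade out earlier, probably by several dilutions if inhibition is strong, or give distinctly smaller colonies if it is mild. It should resemble AvrRxo1 in direction, though not necessarily in strength.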